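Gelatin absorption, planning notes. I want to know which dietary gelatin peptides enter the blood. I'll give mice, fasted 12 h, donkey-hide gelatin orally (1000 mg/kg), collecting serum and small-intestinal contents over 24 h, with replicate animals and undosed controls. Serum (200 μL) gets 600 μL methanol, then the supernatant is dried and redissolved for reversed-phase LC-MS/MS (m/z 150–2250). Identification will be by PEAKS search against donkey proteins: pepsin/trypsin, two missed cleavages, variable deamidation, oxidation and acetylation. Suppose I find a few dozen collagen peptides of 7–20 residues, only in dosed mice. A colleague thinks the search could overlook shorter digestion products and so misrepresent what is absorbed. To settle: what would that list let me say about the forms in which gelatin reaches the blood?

Your colleague's concern depends on whether short products are a minor fraction or the bulk of what is absorbed. After pepsin and pancreatic proteases, brush-border peptidases reduce gelatin largely to amino acids and di- and tripeptides, which have dedicated transporters. Bonds involving proline and hydroxyproline resist hydrolysis, so Pro-Hyp, Hyp-Gly and related peptides survive into blood, often at micromolar levels. Longer peptides cross poorly and are likely to be far less abundant. A database search cannot usefully assign two or three residues, and these singly charged, polar molecules may also elute in the void or never be selected for fragmentation. Free hydroxyproline, at m/z 132, is below your scan range. The omission is therefore likely to cover most of the absorbed material.

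The search also filters the longer peptides. Requiring pepsin/trypsin ends excludes many products trimmed by other gut and serum peptidases. In addition, if oxidation means the usual methionine setting, you will miss peptides containing hydroxyproline, which makes up roughly a tenth of collagen's residues. That would exclude much of the sequence you care about.

Your list would show that certain 7–20-residue collagen peptides are detectable after dosing, and those found in serum with donkey-specific sequences would be good evidence that some longer fragments are absorbed. It would not show that gelatin enters blood mainly in those forms, or describe their size distribution. Your colleague is right: you would get that length range even if small products overwhelmingly dominated.

I would search again without enzyme specificity and with variable proline and lysine hydroxylation. Then add targeted LC-MS/MS, using HILIC or derivatization and authentic standards, for Pro-Hyp (m/z 229.1), Hyp-Gly (189.1), Gly-Pro-Hyp (286.1) and related peptides. Measuring free and total hydroxyproline against the undosed controls would show how much of the peptide-bound increase your identified forms explain.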